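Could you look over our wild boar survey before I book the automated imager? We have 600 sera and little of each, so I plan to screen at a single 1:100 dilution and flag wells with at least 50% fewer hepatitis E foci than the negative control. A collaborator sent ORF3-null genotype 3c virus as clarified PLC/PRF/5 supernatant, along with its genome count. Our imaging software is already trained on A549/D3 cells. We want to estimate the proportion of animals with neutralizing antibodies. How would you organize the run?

Strip the virus with detergent before screening, or your prevalence could come out near zero however many animals have antibodies. The knockout sounds as though it should be naked, but PLC/PRF/5 cells shed it at roughly wild-type RNA levels inside a membrane. Changing the readout cells should not alter that shielding, and a single dilution gives you no curve to warn you.

1. Add 1 mL of 10% (w/v) sodium deoxycholate in water per 9 mL of supernatant. Hold this 1% mixture at 37°C for 2 hours, alongside a mock-treated aliquot.
2. Load a 50 kDa polyethersulfone ultrafiltration unit, spin for 10 minutes at about 3,300 × g, and collect what stays above the filter.
3. Put virus-free medium through the same process and onto your cells. Add buffer exchanges if it is toxic, since the imager could score cell loss as neutralization.
4. Check that you get countable foci. The mutant propagates poorly on A549/D3 cells, so you may need to retrain the software on PLC/PRF/5.
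5. Titrate the processed stock in focus-forming units. Do not dose from the genome count, as the mutant needs roughly five times more RNA per focus than wild type.
6. Run full dilution series of known positive and negative sera against both preparations. The evidence for shielding covers little beyond one strain, so this check matters. Expect graded neutralization only after treatment. Scattered infection throughout the treated positive series suggests incomplete stripping.
7. Spin both preparations on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C, then measure RNA by fraction. Look for a shift toward higher density, from about 1.17 to 1.24 g/mL.
8. Pilot about 100 focus-forming units per well with 1 hour of serum contact at 37°C, then screen. Retest hits in fourfold dilutions to obtain reciprocal 50% titers.

Describe the result as the prevalence of anti-capsid neutralizing activity at 1:100. It does not tell you which boar are protected against circulating enveloped virus.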